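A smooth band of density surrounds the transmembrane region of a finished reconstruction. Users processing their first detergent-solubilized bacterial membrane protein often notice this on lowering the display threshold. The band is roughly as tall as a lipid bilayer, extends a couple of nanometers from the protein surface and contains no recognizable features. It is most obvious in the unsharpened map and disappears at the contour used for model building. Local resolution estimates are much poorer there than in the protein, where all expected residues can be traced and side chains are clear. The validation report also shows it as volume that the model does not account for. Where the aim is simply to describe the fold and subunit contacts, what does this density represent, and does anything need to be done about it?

The band is the detergent micelle, along with any retained lipid, covering the protein's hydrophobic surface. It is normal and needs no correction. Its molecules are arranged differently in every particle, so they average into smooth, weak density with poor local resolution, which sharpening suppresses.

With the chain fully traced and side chains clear, micelle subtraction or further refinement would add nothing to a description of the fold and subunit contacts. Leave the band unmodeled and deposit the map without erasing it, giving a recommended contour that shows the protein well. The unexplained volume in the validation report is expected, and a sentence in the figure legend covers it. A transparent, low-contour view of the unsharpened map over the model is also a handy way to show where the membrane would lie.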